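A hasty reader sees intestinal organoids shining with calcein and declares their export pump weak. Organoids from animals with gut microbes can be brighter even though the tissue expresses more pump. The dye fluoresces only after esterases cleave it, and colonisation may increase those enzymes.

The opposite error occurs with senescent cells. After a pulse of bafilomycin, they can fail the usual stain while keeping their other senescent features, probably because the lysosomal enzyme responsible stays impaired. In both cases, the treatment seems to change a step that produces the signal.

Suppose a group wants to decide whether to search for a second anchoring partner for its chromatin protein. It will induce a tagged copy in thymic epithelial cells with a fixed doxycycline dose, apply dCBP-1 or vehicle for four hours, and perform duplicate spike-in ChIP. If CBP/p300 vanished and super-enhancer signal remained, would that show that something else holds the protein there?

This readout also depends on a cellular step exposed to the treatment, and will rise or fall with it. Transgene expression takes the place of the esterases and the lysosomal enzyme. Evidence from one line puts it on the esterase side, since even brief CBP/p300 degradation can increase expression. Below saturation, 1.5 times the protein would offset a one-third fall in binding, and the group might hunt for an unnecessary partner.

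Unchanged signal at equal inducer doses would thus leave the question open, and spike-in normalisation cannot close it. The group should compare nuclear tagged protein by quantitative immunoblot on the ChIP schedule. If it differs, they should titrate doxycycline in the degrader arm to reach the vehicle level, and repeat the ChIP. Only persistence with matched protein and verified depletion would show that CBP/p300 is largely dispensable over that interval.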